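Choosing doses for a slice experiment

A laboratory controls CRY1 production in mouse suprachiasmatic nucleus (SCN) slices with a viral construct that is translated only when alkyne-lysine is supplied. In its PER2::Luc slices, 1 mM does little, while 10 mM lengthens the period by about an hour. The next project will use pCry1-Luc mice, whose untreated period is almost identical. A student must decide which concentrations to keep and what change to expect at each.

Expect a larger response in the new line. PER2::Luc attaches luciferase to a binding partner of CRY1, whereas pCry1-Luc leaves PER2 native. Matching baselines therefore give no assurance of matching sensitivity.

Provisionally add 0.7–1 h to each effect between 1 and 10 mM. This predicts about two hours at the top dose and nearly one hour at 1 mM, so keep the low dose. Multiplying its old result would wrongly predict nothing.

Size groups on a discounted low-dose effect. For two comparisons against vehicle at 80% power, n ≈ 19 × (SD/effect)² + 1, giving 15 slices for an effect of 0.6 h and an SD of 0.5 h. Include 5 mM, add a quarter more slices at 10 mM to cover damping, and report exclusions. Confirm that lengthening persists, washes out and appears in calcium recordings from the same slices.

The evidence for this adjustment is limited, and the fusion is only a suspected cause. Check the effect and SD by piloting both lines with one virus batch.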